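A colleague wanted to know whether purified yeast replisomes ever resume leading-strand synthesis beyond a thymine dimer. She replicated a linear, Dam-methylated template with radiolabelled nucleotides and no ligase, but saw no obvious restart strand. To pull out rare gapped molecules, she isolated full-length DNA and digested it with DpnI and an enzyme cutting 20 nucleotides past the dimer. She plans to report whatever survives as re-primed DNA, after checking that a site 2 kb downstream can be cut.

That figure would overstate re-priming, because lagging-strand daughters can also resist a cut so close to the lesion. Her check would pass them too, since they are duplex 2 kb downstream.

She should stagger unique sites for three duplex-specific enzymes from about 20 to 85 nucleotides past the dimer. Re-priming gaps can exceed that span, whereas nearly all lagging-strand daughters are cut somewhere within it. After trimming near the origin, she should digest full-length DNA with DpnI plus the nearest one, two or three enzymes, then run native gels with a denaturing second dimension.

True products contain a stalled strand, reaching from the trimming site to the dimer, and a restart strand, spanning the remaining distance minus the gap. Okazaki fragments of a few hundred nucleotides mark contaminants. She should adopt the shortest window that removes these and keeps both leading strands, which must vanish without the lesion and without an essential firing factor.

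Her result will be a lower bound, since shorter gaps are lost. The distances rest on qualitative evidence from one system, so her own digest series should decide.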